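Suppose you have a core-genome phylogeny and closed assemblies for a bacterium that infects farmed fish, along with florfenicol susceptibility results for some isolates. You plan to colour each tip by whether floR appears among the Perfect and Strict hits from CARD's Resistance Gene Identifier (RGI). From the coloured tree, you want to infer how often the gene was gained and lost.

**1. Why might a tip receive the wrong colour?**

A gene can be present and still score below the bitscore cutoff that CARD assigns to it. RGI then calls it Loose. In *Flavobacterium psychrophilum*, the online RGI of 2023–2024 does this to a full-length floR variant with 99% protein identity, because its score is about 1% under the required 750. Perfect and Strict output leaves it out unless close matches are nudged to Strict. Other species and releases could suffer similar omissions. On a tree, an overlooked variant can resemble a gene loss or conceal an acquisition altogether.

**2. How can you find out whether your settings are affected?**

Take an assembly known to carry the variant of interest, such as a public one with the 413-amino-acid *F. psychrophilum* protein. Analyse it with your usual settings, with `rgi main` plus `--include_loose`, and with ResFinder. Recovery in the first run shows that your settings suffice for that variant. Recovery only in the other two means your genomes need rescreening. If you have no suitable carrier, or work on another species, look through the high-identity Loose hits anyway, as it costs little.

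**3. If the settings miss it, how should you assign the colours?**

Begin by trying a screen that includes Loose hits. Expect mostly distant matches, which in *F. psychrophilum* number about a hundred per genome and lie below 70% identity. Reasonable opening filters are at least 80% protein identity and 80–120% of the reference length. Check that each alignment spans most of the reference, and see how narrowly its bitscore failed. Then cross-check the assemblies in ResFinder, retaining imperfect matches.

Show susceptibility as a separate track, since agreement between programs supports the presence of a sequence without demonstrating its function. Colour well-supported, full-length matches as present even when they are Loose, and count gains and losses only on that corrected tree.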